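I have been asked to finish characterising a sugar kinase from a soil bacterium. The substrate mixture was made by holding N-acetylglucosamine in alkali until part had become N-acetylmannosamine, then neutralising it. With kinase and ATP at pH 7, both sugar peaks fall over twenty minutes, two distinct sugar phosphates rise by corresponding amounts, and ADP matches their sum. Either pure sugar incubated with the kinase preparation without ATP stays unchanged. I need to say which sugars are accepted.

The mixture was made with alkali, and that chemistry effectively stopped at neutralisation. I would distrust two falling peaks if an epimerase had made the mixture and then been filtered off. Some activity can pass into a filtrate, where it keeps converting the rejected sugar into the accepted one until both are gone. Here, no epimerase was ever added, so there is none to carry over.

Could anything else connect the two pools? The incubations without ATP already answer that. A pure sugar is far from the equilibrium ratio, so spontaneous epimerisation or an epimerase in the kinase stock should have produced its partner. Neither sugar changed. The products agree, since each loss has its own sugar phosphate and the ADP accounts for the total.

I can therefore read the depletion in the ordinary way, with no further cleanup. I will plot both sugars and their products against time, tabulate conversion at twenty minutes, and report that the kinase accepts both N-acetylglucosamine and N-acetylmannosamine.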